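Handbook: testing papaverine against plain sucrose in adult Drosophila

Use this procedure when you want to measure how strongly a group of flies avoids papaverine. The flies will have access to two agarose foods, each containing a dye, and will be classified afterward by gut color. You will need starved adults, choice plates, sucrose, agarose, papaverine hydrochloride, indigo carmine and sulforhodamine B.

1. Omit the usual dye swap. Papaverine food appears to make indigo carmine harder to detect with time, so labeling it blue could hide meals and exaggerate avoidance.
2. Prepare 200 mM sucrose in 0.75% agarose for both foods, so that the base is identical.
3. Add 2 mM papaverine hydrochloride and 0.5 mg/mL sulforhodamine B to one, and 0.25 mg/mL indigo carmine to the other. This keeps blue out of the bitter food.
4. Include plates of red against blue sucrose. They estimate dye preference, which a fixed assignment cannot balance.
5. Allow two hours of feeding at 25°C in darkness, then freeze, dissect and score the abdomens. These conditions give scorable guts.

Why would the blue weaken? Papaverine itself may be responsible, although heat, light or oxidation during preparation and storage might be the cause instead. The layout does not depend on the answer, because an invisible meal is miscounted whatever hid it. Use red for papaverine every time.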